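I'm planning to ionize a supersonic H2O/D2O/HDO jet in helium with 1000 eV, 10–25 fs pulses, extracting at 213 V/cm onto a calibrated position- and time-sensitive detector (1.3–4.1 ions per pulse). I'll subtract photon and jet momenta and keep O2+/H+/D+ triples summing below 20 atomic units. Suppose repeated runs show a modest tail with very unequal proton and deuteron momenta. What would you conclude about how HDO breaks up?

Follow one HDO molecule through the pulse. It arrives cold and intact, absorbs a photon at oxygen, and Auger decays within a few femtoseconds to a dication. Reaching four charges usually takes a second photon. During that wait, the molecule can unbend and stretch, sometimes along one bond much more than the other. The more distant fragment then receives a weaker Coulomb kick, giving unequal momenta.

Could ions from different molecules imitate this? Your pulses sometimes ionize several, but the light fragments carry roughly 50–100 atomic units, so few random triples will sum below 20. An unrelated ion must also approximately match the momentum of the fragment it replaces, which makes extreme asymmetry hard to manufacture. At 1.3–4.1 ions per pulse, accidentals are unlikely to supply most of the tail, and mixing ions from different shots would estimate their share.

I would conclude that a minority of HDO molecules break up asymmetrically, most likely with one bond lengthening ahead of the other in the dication before the second ionization. The mass difference alone gives a moderate momentum offset, so compare with your H2O and D2O channels before assigning an isotope preference. The tail reflects motion during the pulse rather than neutral HDO's starting geometry.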